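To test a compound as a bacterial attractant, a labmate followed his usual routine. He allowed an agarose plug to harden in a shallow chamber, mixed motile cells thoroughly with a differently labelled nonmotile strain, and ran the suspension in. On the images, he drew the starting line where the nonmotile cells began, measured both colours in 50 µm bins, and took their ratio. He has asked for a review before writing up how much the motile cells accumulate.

The main change needed is a reference that swims. His analysis assumes that nonmotile cells lie evenly right up to the gel, but they can be essentially absent there. Thorough mixing does not help if, as seems likely, the suspension never displaces a stagnant layer around the plug. Swimmers cross tens of micrometres in seconds, whereas passive cells can take longer than the whole assay. His ratio can therefore soar without attraction, and his starting line may sit well outside the gel.

I recommend repeating the work as follows.

1. Run the responsive strain with a plug of buffer alone, and a motile mutant missing the relevant receptor with the compound. Both should show little accumulation. The second also controls for metabolism of the compound.
2. Photograph opposite sides of about four separate plugs per condition, at a fixed time between 15 and 30 minutes.
3. Redraw the starting line on the agarose boundary itself, using transmitted light.
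4. Narrow the bins to 10 µm or less, parallel to the edge, because wide bins can hide a gap. Normalize every curve to its own far plateau.
5. Take the gap width as the point where the nonmotile curve reaches 0.5. Do not read this depletion as repulsion.
6. Divide the normalized test curve by each swimming control to obtain enrichment. Leave nearly empty bins out of fluorescence ratios, since they contain mostly background.

The empty band is known from flagellin-deficient E. coli in one type of chamber, and the explanation remains a proposal. He can test it by loading nonmotile cells around a buffer plug. A gap caused by loading should be there from the start, keep out inert beads of bacterial size, and let swimmers in. One that also excludes swimmers suggests a skirt of gel or a wrongly drawn edge, and one that grows suggests fluid flow.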